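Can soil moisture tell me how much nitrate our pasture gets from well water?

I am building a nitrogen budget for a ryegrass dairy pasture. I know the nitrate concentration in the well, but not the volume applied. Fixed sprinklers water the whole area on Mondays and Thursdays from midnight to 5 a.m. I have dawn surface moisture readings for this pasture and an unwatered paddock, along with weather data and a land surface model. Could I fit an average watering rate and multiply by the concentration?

You can multiply by concentration, but fit the volume using the Monday and Thursday sets. A model given a perpetual trickle can stay drier overall than one given equal water in bursts, whatever hour you choose to compare, once you average over the watering cycle. It then demands too much water. Being off by 0.01 cm³/cm³ can change the volume by 20% or more. Twice-weekly watering might be overstated by about a third, and daily morning watering by about half. Your nitrate load would inherit that percentage.

Those figures come from a narrow base of one model and site, and results elsewhere are mixed, so start by sizing the effect. Simulate bursts and trickle with identical totals, and average the moisture at your reading times. Alter the total to obtain S = Δmoisture/Δirrigation. The likely excess is (burst mean − trickle mean)/S.

Next, compare model and measurements in the unwatered paddock to reveal any baseline offset. Avoid adjusting the pasture data to an unirrigated simulation's climatology, which would remove the wetness you need.

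Work in blocks of 16–24 days, since initial wetness tends to dominate blocks under about 10 days. For each, sample about 100 irrigation amounts and deliver them only during the real sets. Keep their range balanced around a credible amount, because a long upper tail converts noise into extra water, particularly when it rains a lot.

Score each simulation as w = exp(−Σ(observed − simulated)²/(2σ²)), summing over the block, with σ the measurement error standard deviation. Irrigation equals Σ(w × total water input)/Σw minus measured rain. Draw the next block's starting states in proportion to w.

Before trusting the result, process synthetic seasons with correct and incorrect schedules, and use them to settle the block length. Inspect cumulative error even when weekly correlation is nearly perfect.

Finally, irrigation in mm × nitrate-N in mg/L × 0.01 gives kg N/ha.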